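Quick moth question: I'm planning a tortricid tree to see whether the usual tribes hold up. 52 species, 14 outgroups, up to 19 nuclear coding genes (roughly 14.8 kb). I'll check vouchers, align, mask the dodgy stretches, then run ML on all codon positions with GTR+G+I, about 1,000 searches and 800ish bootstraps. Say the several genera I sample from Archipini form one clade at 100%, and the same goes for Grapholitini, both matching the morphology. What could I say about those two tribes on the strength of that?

Let's follow one of these genes from moth to matrix. Once the moth is collected, its nucleic acids may fragment during storage, thawing and extraction, but the sequence doesn't respond to handling as expression would. Damage mostly gives us failed reactions or scattered errors. To invent a tribe, it would need to write matching changes into several genera across many genes, which is implausible. We are still reading the inherited state we care about.

Now we rewind through the gene's history. Its third codon positions have changed repeatedly, and unrelated lineages may have drifted towards similar base composition. Our single GTR+G+I model doesn't accommodate such shifts, and bootstraps can confidently repeat a bias. That matters most on short, deep branches. Here it would have to assemble two groups that also happen to match morphology, which is much less likely than shared ancestry. Reanalysing without synonymous changes is a cheap check, though the conclusion needn't wait for it.

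Finally, our gene can speak only for the lineages we collected. Both tribes are large, and an unsampled genus could still be misplaced. That limits the scope without weakening the clades we found.

So we can say that Archipini and Grapholitini are each strongly supported as monophyletic, as represented by the sampled genera, with 100% bootstrap support and independent agreement from morphology. Both tribes hold up in this test. We should list those genera and judge relationships among tribes by their own support values.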